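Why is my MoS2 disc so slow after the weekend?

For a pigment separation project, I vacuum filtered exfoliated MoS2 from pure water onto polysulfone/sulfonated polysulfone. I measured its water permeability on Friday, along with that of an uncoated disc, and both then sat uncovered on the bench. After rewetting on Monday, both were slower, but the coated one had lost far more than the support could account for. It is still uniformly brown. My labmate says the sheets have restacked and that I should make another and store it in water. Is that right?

Your film was vacuum filtered with nothing between the MoS2 sheets except water. Once that water evaporates, the sheets restack irreversibly and the channels narrow. Your labmate's reading is right, and your uncoated control supports it.

You may come across advice to give MoS2 membranes 10 minutes at 60 °C before immersing them. That applies to coatings assembled by alternate dipping with a polycation, which can peel off this support if they have never been dried. Those films contain spacers that limit restacking. Yours has none, so an oven step would invite the same damage again.

Make a fresh disc on a fresh support, stop the suction while the film is still wet, and move it straight into a covered dish of water. Keep a new uncoated control beside it. Calculate permeability as volume/(area × time × pressure) for both, before and after storage. Confirm integrity by measuring steady-state rejection of a neutral solute such as polyethylene glycol, and then carry on with your pigments.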